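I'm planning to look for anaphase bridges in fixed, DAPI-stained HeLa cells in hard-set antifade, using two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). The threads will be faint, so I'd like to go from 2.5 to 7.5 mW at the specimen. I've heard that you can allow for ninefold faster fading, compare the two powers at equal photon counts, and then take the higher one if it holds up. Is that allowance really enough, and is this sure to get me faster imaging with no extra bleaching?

Yes, the allowance is enough. With your preparation and optics, tripling power inside 2.5–10.5 mW speeds fading about 3–9 times, well short of the 27 that a cubic rule gives. And yes, you will get more signal.

Whether each photon costs more bleaching is still an open question. Below about 7 mW, signal follows roughly power to the 1.7, so tripling would give about 6.5 times as much. That works out on paper to 0.5–1.4 times the bleaching for the same count. Your upper setting is just into the region where signal gains taper, so the cost could be somewhat greater.

To settle it for your slides, use a spare coverslip:

1. Take a brief 2.5 mW image of six untouched fields.
2. Scan three at each power until fading is measurable, with one detector gain and no clipped pixels.
3. For each nucleus, add up the background-subtracted counts and divide by its brightness in the brief image.
4. Plot the fraction of signal left against that running total.

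If the 7.5 mW curve matches or sits above the other and the chromatin is undamaged, search for bridges at 7.5 mW. If not, search at 2.5 mW.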